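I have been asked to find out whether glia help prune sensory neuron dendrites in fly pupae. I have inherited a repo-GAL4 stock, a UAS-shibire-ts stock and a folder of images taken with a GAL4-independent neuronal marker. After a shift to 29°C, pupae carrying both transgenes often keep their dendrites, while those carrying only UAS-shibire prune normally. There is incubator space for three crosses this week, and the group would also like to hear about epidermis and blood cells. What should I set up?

The imaged groups differ in two ways: shibire expression and the driver chromosome. That worries me, because at the pupal neuromuscular junction repo-GAL4 alone can stall half or more of the synapses at 29°C while UAS-only animals look almost normal. The evidence for that is narrow, and I cannot assume it extends to dendrites, so I need my own baseline.

Epidermis and blood cells will have to wait. My three crosses are driver × shibire, driver × background strain and shibire × background strain, all carrying the marker. If I put off the second, I could easily forget it and build months of work on a quirk of the stock.

I will rear everything at 18°C, shift white prepupae together and score at one age. Then I will subtract the higher control's unpruned fraction from the experimental fraction, resampling whole animals for a confidence interval. If the driver accounts for most of the defect, I will backcross it or find a cleaner one before claiming that pruning needs glia.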